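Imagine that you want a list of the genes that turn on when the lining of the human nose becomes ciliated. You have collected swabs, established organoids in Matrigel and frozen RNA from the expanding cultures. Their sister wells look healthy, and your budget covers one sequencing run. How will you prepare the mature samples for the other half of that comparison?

Your gene list depends on those samples actually becoming ciliated, so think about where the cilia go. In Matrigel, they project inward. A lung organoid has a cavity waiting for them, but a nasal organoid is usually packed with cells. Move it straight into differentiation medium and you may sequence a ball with hardly any motile cilia.

So make room first. After roughly ten days of expansion, withdraw all growth factors and inhibitors for four days. Use Advanced DMEM/F-12 with one percent each of HEPES, GlutaMAX and penicillin/streptomycin, replacing it midway. You should see more hollow organoids and bigger cavities. Now supply complete PneumaCult-ALI and ten micromolar DAPT every other day. After six to ten days, count what proportion of all the organoids beat, and stain for acetylated tubulin before paying for sequencing.

I should warn you that the evidence is thin and laboratories have had mixed outcomes. Try a small plate with and without those four days, and see which ciliates better in your hands.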